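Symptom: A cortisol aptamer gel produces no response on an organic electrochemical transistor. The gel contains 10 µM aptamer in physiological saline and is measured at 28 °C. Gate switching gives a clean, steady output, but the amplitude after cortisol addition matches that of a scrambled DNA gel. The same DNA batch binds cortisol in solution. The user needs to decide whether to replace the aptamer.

Most people would first load more DNA or order another aptamer, reasoning that a dilute gel and an uncharged target give too little Donnan potential. However, such gels can respond, evidently through capacitance. Change the temperature before changing materials. If the unbound aptamer already favors its binding shape at 28 °C, cortisol may bind silently, while cooler and warmer gels may respond in opposite directions.

Run at least three gels and matched controls at 21, 25, 28 and 35 °C. Stabilize a fresh blank amplitude ΔV₀ at each temperature, then add increasing cortisol concentrations with 15-minute incubations. Plot the signed difference R = ΔV − ΔV₀, and fill in temperatures around any zero crossing.

If a response appears, assign its polarity separately at each temperature and operate well away from the null. Non-faradaic impedance should show the capacitance change flipping wherever the signal flips. Calorimetry at 28 °C distinguishes silent binding from lost binding.

This behavior is documented on just one platform, so locate any null in your own gel and buffer.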